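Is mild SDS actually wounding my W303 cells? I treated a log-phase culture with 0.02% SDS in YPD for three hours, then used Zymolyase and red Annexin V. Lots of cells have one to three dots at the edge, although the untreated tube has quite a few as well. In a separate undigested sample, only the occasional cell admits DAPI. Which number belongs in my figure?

Neither works as it stands. Annexin V can label ordinary bud scars, so add Calcofluor white and examine the chitin under each dot. A ring is a scar, so ignore that dot. A solid spot indicates a wound, so keep it. Plot the percentage of cells with any dot outside rings for both tubes. Few data exist on scar labeling, so see whether your untreated dots match rings.

DAPI errs low because wounds apparently reseal using calcium. Compare no addition, SDS, 20 mM EGTA, and both for 15 minutes. Severalfold higher uptake only with both supports transient wounding.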